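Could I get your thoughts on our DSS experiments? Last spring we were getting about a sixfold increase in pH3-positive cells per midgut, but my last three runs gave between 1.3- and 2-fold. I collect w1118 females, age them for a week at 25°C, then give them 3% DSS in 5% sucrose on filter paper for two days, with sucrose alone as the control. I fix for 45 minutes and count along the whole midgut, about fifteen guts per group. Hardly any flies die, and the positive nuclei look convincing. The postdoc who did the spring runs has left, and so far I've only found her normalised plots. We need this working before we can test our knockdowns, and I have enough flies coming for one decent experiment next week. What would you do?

My first suspicion is that your sucrose controls have crept up, with weaker DSS a close second. Your own raw counts should separate these today. Resting midguts usually have fewer than about ten pH3-positive cells, so controls at 20 or more suggest stressed flies, while low counts in both groups point to the DSS or its delivery. Email the postdoc for her counts, DSS lot and mating routine.

For next week, give the females two days with males, then keep them 15 per vial and flip every two days, because mating and bacterial build-up both raise the baseline. If you've been ageing them as virgins, check those vials for microbial slime, which can form even on preserved food. Use freshly dissolved, colitis-grade DSS of 36 to 50 kDa, as potency varies with size and lot. A mouse colitis lab may spare some.

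Run sucrose alone, your current DSS at 3%, new DSS at 3% and 5%, and 25 µg/mL bleomycin as a positive control, with fifteen guts each, scored blind. Replace the filters daily, using about 500 µL, and check feeding with blue dye in a few spare flies.

If the controls drop and the response returns, it was husbandry. If only the new DSS works, switch lots, and if only bleomycin works, use that for the knockdowns. Should nothing respond despite good feeding, try fresh pH3 antibody and your knockdown control genotype, which is the background that matters anyway.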